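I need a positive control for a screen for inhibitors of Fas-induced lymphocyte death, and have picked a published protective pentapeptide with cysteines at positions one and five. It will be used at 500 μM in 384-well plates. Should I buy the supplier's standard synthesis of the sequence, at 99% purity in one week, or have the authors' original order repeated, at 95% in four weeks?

One route copies a description of the reagent, and the other copies its full specification. Descriptions leave things unsaid, and a manufacturer settles those by habit. A purity figure won't reveal the difference, because it only tells you how cleanly the chosen compound was made.

Standard synthesis leaves both peptide ends free, while authors often use capped material and abbreviate it to the residues alone. With terminal cysteines, this can reverse the effect: the acetylated, amidated peptide protects lymphocytes, and the free-ended one can severely harm them. Little is known about where the harm begins, but at 500 μM you should expect it, with little or no rescue. Your positive control could then read as low as your negative control, and you'd reject good plates or spend weeks repairing a sound assay.

Take the four weeks. Check that the original order specifies N-acetylation and C-amidation, and that the new certificate says Ac- and -NH2 rather than H- and -OH. Pretreat with dithiothreitol for 30 minutes at 37°C, using at least one per disulfide, and match the carryover in the other control wells. Before screening, test 10 to 600 μM without the death stimulus at your screening density and duration. Choose a dose that leaves roughly 90% viability or more alone, and gives clear rescue when added together with the stimulus.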